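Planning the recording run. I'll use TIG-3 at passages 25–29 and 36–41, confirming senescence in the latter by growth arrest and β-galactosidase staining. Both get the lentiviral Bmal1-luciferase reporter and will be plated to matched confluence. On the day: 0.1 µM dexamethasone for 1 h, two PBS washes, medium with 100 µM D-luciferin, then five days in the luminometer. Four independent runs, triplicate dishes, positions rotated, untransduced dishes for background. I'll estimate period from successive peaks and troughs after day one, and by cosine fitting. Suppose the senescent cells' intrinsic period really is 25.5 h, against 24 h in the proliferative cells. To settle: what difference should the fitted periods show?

Dexamethasone brings the cells' clocks into step, and after washout the luminometer records their summed, free-running Bmal1 promoter activity. Period comes from the spacing of the oscillations, so a dimmer signal or a constant reporter delay in one group won't change it. Dropping day one removes most of the acute response to the treatment and medium change.

The rhythm will fade as cells drift apart in phase, perhaps faster in the senescent dishes. Could that distort the comparison? Dephasing mainly reduces amplitude, leaving the population oscillating near its mean period. Damping moves each peak slightly earlier, but by a similar amount each cycle, so the intervals barely change. Four usable days give nearly four cycles, enough to fit a damped cosine to baseline-subtracted traces.

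The fits should give about 25.5 h for senescent cells and 24 h for proliferative cells, a difference of about 1.5 h. Peak and trough intervals should agree, with the senescent rhythm falling roughly 4.5 h further behind over three cycles.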